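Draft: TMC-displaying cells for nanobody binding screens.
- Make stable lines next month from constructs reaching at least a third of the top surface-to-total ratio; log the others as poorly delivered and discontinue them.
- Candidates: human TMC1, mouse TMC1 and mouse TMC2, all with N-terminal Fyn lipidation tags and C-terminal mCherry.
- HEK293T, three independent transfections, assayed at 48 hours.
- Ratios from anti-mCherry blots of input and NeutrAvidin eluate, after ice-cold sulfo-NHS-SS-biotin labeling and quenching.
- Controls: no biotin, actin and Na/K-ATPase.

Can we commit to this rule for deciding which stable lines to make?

Three independent transfections should show whether the ratios are reproducible, and dividing by input allows for different expression levels. Cold labeling and quenching limit internalization and labeling after lysis. Actin will expose leaky cells, the no-biotin sample will reveal hydrophobic TMC sticking to beads, and Na/K-ATPase will show that capture worked. Since every construct carries mCherry, I have little concern about unequal antibody recognition.

The biotin, though, has no such common target. It reacts with accessible primary amines, which here means extracellular lysines, and human TMC1, mouse TMC1 and mouse TMC2 have different sequences. Their outer loops may differ both in lysine number and in how much folding or glycans shield those residues. Each ratio therefore reflects surface delivery multiplied by that protein's chance of being labeled and recovered. One biotin can suffice for capture, so the bias may be small if all three have several exposed sites. But a protein with few could fall threefold behind while reaching the surface equally well, and none of the controls would show it. Counting lysines would not settle their accessibility.

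That risk matters because nanobodies need no reactive lysine to bind, so the rule could discard a useful target and record the wrong reason. Imaging mCherry would be a weak rescue, since ER lying just beneath the plasma membrane can resemble surface signal. A shared extracellular epitope would be more comparable. Inserting one could itself disturb trafficking, so I would trust a negative only alongside the low biotin result.

I would make lines from constructs that pass with clear signal above background, but require one check before discontinuing any. If a construct misses the cutoff, put the same HA tag into the corresponding extracellular loop of it and the top performer, then measure staining of live, intact cells relative to mCherry by flow cytometry. If it reaches a third of the leader there, make its line from the original construct. If it falls short again while the leader stains clearly, discontinue it as having low surface display by both methods.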